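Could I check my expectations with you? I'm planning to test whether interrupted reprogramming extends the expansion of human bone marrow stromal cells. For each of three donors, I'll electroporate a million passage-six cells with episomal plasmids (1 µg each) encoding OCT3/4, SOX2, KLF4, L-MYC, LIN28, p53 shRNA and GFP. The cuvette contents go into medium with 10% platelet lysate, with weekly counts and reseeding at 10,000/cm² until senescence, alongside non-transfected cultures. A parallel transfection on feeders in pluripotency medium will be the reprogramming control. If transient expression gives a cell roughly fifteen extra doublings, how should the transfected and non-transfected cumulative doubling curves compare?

If I follow one cell, it is porated, sits briefly in the cuvette with a leaky membrane, and then either dies or reseals and attaches. Over the next few days it expresses whichever plasmids reached its nucleus, and over the following weeks it loses them. On your premise, it keeps its extra division capacity, so the factors needn't still be present when I count its descendants.

My first worry is that this cell is surrounded by neighbours that missed the plasmids. Could they hide it? Early on they could, but they will arrest while it keeps dividing, and fifteen doublings is about a 33,000-fold advantage. If responders otherwise grow like their neighbours, the culture gains roughly fifteen doublings minus those needed to make up for their rarity. That gives about twelve if 10% respond, eight if 1% respond and five if 0.1% respond. Concealment would require something near one responder in ten thousand, far below the delivery expected from a workable electroporation, which GFP will let you check.

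Could my cell be discarded at reseeding instead? Splitting removes both kinds of cell in proportion. Even with only 200,000 survivors and 1% responding, I have 2,000 founders that multiply before the first split, so losing them all is implausible.

I would therefore expect the transfected curve to start slightly lower, by roughly one or two doublings if you calculate from the million cells put in, and then run about parallel to the control. As the control plateaus, the transfected culture may slow while responders take over, but it should then keep climbing and plateau weeks later, roughly eight to twelve doublings higher if 1–10% respond. Matching plateaus despite good delivery and colonies on the feeders would argue against a benefit of that size in any appreciable fraction of cells.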